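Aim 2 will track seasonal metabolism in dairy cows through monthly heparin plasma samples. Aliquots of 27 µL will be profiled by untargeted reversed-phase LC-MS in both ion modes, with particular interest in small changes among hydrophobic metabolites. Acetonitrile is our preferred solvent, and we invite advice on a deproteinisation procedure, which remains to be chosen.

Reviewer's comment: This aim requires removing an interferent by a step that may also remove some of the targets. Such removals tend to be selective, as when washing salt out of a soil's mineral fraction also strips organic carbon and distorts comparisons between soils. Here, precipitating protein probably drags down bound metabolites, leaving low, noisy signals that could conceal seasonal changes.

Specify acid first and solvent second. Vortex each aliquot with 3 µL of 10% formic acid, reaching 1%, before adding 120 µL of cold acetonitrile, chilling and spinning. This should increase intensity in both modes and precision mainly in positive mode. A smaller dose or acidification after extraction will not do the same. Verify the gain on pooled cow plasma, then keep one method all year.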